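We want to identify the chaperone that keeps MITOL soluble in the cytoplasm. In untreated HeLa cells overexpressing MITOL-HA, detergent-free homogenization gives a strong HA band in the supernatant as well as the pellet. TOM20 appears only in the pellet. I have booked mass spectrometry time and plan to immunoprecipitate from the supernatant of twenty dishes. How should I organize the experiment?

First establish that the soluble pool exists before lysis. Much tagged MITOL can leave mitochondria during fractionation, four transmembrane segments notwithstanding, while TOM20 stays behind. You could end up identifying partners acquired in the tube.

Split one harvest between ice-cold lysis buffers containing either vehicle or 10 µM NMS-873, which inhibits the suspected extractor, p97. Remove nuclei, then pellet at 3,000 × g and 100,000 × g. A smaller soluble share with inhibitor suggests release after lysis. Protection by the drug alone is unestablished, so if nothing changes, titrate it and test whether standing increases release. Scale up only if intact-cell imaging supports a cytosolic pool.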